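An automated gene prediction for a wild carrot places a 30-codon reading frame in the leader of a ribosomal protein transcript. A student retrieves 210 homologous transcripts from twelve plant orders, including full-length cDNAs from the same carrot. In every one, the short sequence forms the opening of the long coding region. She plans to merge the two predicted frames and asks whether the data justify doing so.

Begin by counting transcripts that keep the frames apart. A regulatory upstream ORF with fused splice variants generates S separate and F fused records. With about three separate records per fused one, F / (F + S) is near a quarter. Such mixtures make rejection for distant fusions unsafe, and motivate the empirical plant cutoff of 0.3.

A wrongly split protein instead generates essentially no separate transcripts, driving the fraction toward one. Here S is zero, even in carrot cDNA, giving 210/210 = 1. The ordinary reading holds, and she should merge the frames.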